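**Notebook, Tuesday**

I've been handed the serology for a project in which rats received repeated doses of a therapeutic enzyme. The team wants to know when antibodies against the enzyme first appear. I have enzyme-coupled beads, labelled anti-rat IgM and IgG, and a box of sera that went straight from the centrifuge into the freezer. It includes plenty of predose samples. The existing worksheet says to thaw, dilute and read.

Each reading arises when a labelled secondary reaches rat antibody sitting on a bead. These sera will still contain active complement, which could settle on that antibody and obstruct access. If I lose two- to tenfold, as can happen with mouse serum, I'll miss the earliest responses while my strong control looks fine. Could I just dilute more? That might work for abundant IgG, but I need the first traces of IgM.

So I want to inactivate complement and keep the serum concentrated. I'll heat neat aliquots at 56°C for 30 minutes, without repeating it, since IgM may suffer.

I can't assume rats will benefit, because other labs have had mixed outcomes. I'll first put early, peak, late and predose sera beside their unheated counterparts, in twofold steps from 1:20 to 1:160. Background may rise too, so each isotype, treatment and dilution gets its own threshold from about 25 predose sera: their mean plus three standard deviations.

If weak samples clear that threshold more convincingly after heating, I'll treat the whole box alike, most likely at 1:20. Otherwise I'll leave it unheated.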